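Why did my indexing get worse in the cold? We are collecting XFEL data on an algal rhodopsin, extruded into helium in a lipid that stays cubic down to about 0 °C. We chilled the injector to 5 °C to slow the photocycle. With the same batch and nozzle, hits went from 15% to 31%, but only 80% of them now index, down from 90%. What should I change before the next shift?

Most people would dilute first, but that would cost you data. Multiply your rates: indexed frames have risen from about 14% to 25% of shots.

Cold cubic phase can stiffen, extrude wider and form lumps under the pulses instead of breaking off. The longer beam path can roughly double hits, and more contain several crystals. At hit fraction H, the expected single-crystal share is −(1 − H)ln(1 − H)/H, here 83%, close to your figure.

Evidence for this explanation is limited, so film the stream with the beam on and look for overlapping lattices. If both fit, keep collecting.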